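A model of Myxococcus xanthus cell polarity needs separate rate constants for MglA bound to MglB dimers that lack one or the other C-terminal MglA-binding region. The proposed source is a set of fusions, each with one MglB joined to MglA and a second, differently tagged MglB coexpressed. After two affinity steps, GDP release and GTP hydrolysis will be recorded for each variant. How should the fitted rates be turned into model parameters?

A kinetic trace adds up the signals from every form of MglA in the cuvette. With equal signal per molecule, the initial rate per MglA is

v = f × k + (1 − f) × u,

where f is the fraction in the designed complex, k is that complex's rate in this solution, and u is the average for everything else. Equating v with the designed complex's own constant is justified when f is near one.

Double affinity purification does not secure that condition beyond capture. Truncating the joined MglB causes partial breakup into free full-length dimers and assemblies of about double mass. Nor does a normal v secure it, since that preparation releases GDP at nearly the full-length fusion's rate while its hydrolysis is clearly impaired.

Composition therefore needs its own measurement. Age each variant for one assay period in the assay's buffer, concentration and temperature. Gel-filter it and measure peak masses or subunit ratios, because free dimer and intact complex coelute.

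Parameterize the model from variants that remain whole, and list the joined-subunit truncation separately as a mixture.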